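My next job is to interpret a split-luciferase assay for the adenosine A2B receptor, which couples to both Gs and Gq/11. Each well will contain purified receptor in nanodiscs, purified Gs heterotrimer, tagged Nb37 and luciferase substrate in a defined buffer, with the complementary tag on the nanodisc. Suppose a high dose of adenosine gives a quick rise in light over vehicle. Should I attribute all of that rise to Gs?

The extra signal that Nb37 can report depends on Gq/11 activation. That is why, in HEK293 cells overexpressing A2B, I would compare YM-254890 with DMSO before calling the response Gs.

Here, though, the only G protein in the well is purified Gs. The receptor's ability to couple to Gq/11 is irrelevant when there is none to activate, and a fast rise doesn't change that. I have no reason to add the inhibitor. I'll normalise to baseline, subtract the vehicle response, and attribute the agonist-driven rise to Gs.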